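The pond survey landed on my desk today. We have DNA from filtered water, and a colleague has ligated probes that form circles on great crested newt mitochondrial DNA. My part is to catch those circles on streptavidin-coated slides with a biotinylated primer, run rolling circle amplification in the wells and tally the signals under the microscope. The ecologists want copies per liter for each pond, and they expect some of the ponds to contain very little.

With so few molecules, I can't afford products that I cannot see. If I grow them on this surface in plain phi29 buffer, they will flatten into weak, ragged smears. Some will sink into the background, and others will have enough separate peaks to pass for several molecules. A sparse pond could look empty.

The thing to get right, then, is 15% PEG 4000 in the amplification itself. Each well gets 15 µl of 50% PEG 4000, 5 µl of 10× buffer, 1.25 µl of 10 mM dNTPs, 1 µl of phi29 at 10 U/µl and 27.75 µl of water, sealed and humid for two hours at 37 °C. Nearly every bound circle should then become a single bright ball. Perhaps PEG keeps the strand off the glass so that it coils, though that is unproven. Should I order compaction oligonucleotides instead? No, they would cost me most of my spots.

Our slides may have a different optimum, so I'll first judge number, brightness and roundness at 0, 10, 15 and 20%. For copies per liter, I still need extraction, ligation and capture recoveries, and capture alone will probably lose half.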